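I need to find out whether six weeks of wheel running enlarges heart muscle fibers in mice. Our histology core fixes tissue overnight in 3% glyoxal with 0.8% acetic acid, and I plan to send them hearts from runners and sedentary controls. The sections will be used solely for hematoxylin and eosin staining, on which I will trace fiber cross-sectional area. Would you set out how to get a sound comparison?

Most people would simply use the core's standard fixative and trace the fibers, and here that is the right approach.

That mixture does cause trouble in mouse heart when the readout is immunofluorescence. After overnight fixation, the acid takes a severalfold toll on N-cadherin signal-to-noise with at least one antibody, so such work should begin with plain 3% glyoxal in PBS. Your sections, however, are only for hematoxylin and eosin. No antibody signal enters the measurement, and this mild recipe preserves fiber architecture about as well as paraformaldehyde. The formula that shrinks fibers is the much stronger one, with 9% glyoxal and 8% acetic acid.

1. Arrest all the hearts in diastole in the same way, because contraction changes fiber width.
2. Perfuse at a consistent pressure and fix overnight in the core's usual solution, keeping the time and volume equal between groups.
3. Ask the core to process runners and controls together, so that any processing shrinkage affects both alike.
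4. Cut transverse sections of one thickness at the midventricular level, and stain them in a single batch.
5. Code the slides, calibrate the image scale, and photograph fields chosen by a preset rule from the same region of the left ventricular wall.
6. Trace only fibers that are cut squarely, with a roughly round profile, a clear border and a central nucleus. Oblique cuts inflate the area.
7. Measure the same number of fibers in each heart, and calculate a mean for each animal.
8. Compare the groups using those animal means, and report the difference with a confidence interval. Fibers from one mouse are not independent replicates.

Send the hearts to the core as planned, with its recipe unchanged.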